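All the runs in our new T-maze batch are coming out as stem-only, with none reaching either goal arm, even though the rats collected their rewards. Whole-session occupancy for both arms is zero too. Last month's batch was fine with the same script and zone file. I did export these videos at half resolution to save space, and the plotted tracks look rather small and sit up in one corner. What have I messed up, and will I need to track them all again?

The half-resolution export is almost certainly the cause, and you shouldn't need to track again. Your zones are still in full-size pixel coordinates, so the tracks have shrunk toward the origin, where they overlap the stem zone but never reach the arms.

- Compare the frame dimensions of an original and an export. If they went from 1920 by 1080 to 960 by 540, for example, the factor is 2 on both axes.
- Multiply x by the width ratio and y by the height ratio in a copy of the tracking output, then rerun the analysis with your existing zones and calibration. Scaling the zones instead also works, but you'd have to change the pixels per centimeter and any pixel thresholds too.
- Overlay a corrected track and the zones on a full-size frame from this batch, and check a few arm choices against your reward records.

If the tracks are now the right size but offset, the export was cropped or the camera moved, so redraw the zones and recalibrate on a new frame. Check that the frame rate stayed the same too, and recompute speeds, distances and run detection. Retracking is only worthwhile if the points fail to follow the rat in the smaller videos.

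For future batches, store the frame dimensions with the zones and have the script stop if they don't match.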